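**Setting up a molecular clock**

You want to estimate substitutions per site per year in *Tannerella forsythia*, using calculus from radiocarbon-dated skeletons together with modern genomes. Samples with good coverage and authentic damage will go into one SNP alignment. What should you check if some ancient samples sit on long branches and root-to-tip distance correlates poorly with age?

Check species identity before changing the clock model. Relatives such as *Candidatus* Tannerella abscondita map to *T. forsythia*, and their differences would be counted as substitutions.

Assemble genomes, cluster them with genus-wide references at 95% average nucleotide identity, and confirm the clusters phylogenetically. Map every sample alone to *T. forsythia*, then with *Ca.* T. abscondita and *T. serpentiformis*-group genomes competing. Many reads moving, with fewer non-damage mismatches, signals a relative.

Clean separation of mixtures is not assured. Rebuild the alignment from confirmed, unmixed *T. forsythia* samples, and fit the clock only if they show temporal signal.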